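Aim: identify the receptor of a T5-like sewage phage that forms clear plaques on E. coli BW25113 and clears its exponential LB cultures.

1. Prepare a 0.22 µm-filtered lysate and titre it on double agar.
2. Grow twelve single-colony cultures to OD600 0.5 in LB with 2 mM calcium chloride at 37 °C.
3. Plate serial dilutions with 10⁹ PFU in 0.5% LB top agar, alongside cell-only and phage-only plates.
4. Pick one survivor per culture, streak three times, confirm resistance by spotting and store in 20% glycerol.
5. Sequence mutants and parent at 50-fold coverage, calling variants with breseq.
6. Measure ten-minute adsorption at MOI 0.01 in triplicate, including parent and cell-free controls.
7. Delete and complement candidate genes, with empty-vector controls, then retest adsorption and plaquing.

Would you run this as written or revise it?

My first question is whether the selection will yield receptor mutants at all. T5-like phages generally deliver their DNA after binding an outer membrane protein such as FhuA or BtuB, and these are dispensable in LB. A culture at OD600 0.5 holds roughly a few hundred million cells per millilitre, so the least diluted plates should carry some spontaneous mutants. The phage dose is in excess, and twelve separately founded cultures provide independent mutations.

I then wonder whether the receptor is available under these conditions. Some are poorly expressed in rich medium (though results differ between labs on whether medium decides if receptor mutants can be selected), and some phages need O antigen, which BW25113 lacks. Clear plaques and clearing of LB cultures already answer both concerns. Calcium can matter for infection, but it is supplied during growth, and the existing plaques suggest that the plating conditions are adequate.

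Survivors could also be sensitive cells that escaped infection, or colonies carrying phage along with them. Three streaks and a resistance test should remove most of these, and stable lysogeny is unlikely for this group. Mucoid mutants might mask the receptor without losing it, but sequencing would point to capsule regulation. Insertion sequences could disrupt the receptor gene, and breseq can detect the resulting junctions at this coverage, with the parent excluding existing differences.

Finally, I consider where free phage goes during the adsorption assay. Loss to tube walls or inactivation would appear in the cell-free control. Ten minutes is well short of the usual latent period for these phages, so progeny should not refill the supernatant, and the low MOI avoids saturating the cells. A mutant that binds phage but blocks a later step would still adsorb, which separates it from receptor loss. Deletion and complementation then test causation apart from any secondary mutations.

I would run this as written. None of these risks survives the stated observations and controls, and I am fairly confident that the plan will identify the receptor this phage uses on BW25113.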